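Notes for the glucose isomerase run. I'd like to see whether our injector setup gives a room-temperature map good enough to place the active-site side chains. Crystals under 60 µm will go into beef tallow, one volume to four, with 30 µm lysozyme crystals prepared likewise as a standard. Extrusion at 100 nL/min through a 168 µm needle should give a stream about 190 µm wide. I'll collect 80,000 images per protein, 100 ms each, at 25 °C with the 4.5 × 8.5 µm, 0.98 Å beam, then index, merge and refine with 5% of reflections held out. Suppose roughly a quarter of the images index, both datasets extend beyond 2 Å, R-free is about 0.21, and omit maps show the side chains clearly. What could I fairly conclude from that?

The beam crosses about 190 µm of stream but at most 60 µm of crystal, so tallow contributes appreciable background, particularly in rings near 4 Å. This would not cancel against lysozyme, whose smaller cell concentrates diffraction into fewer, stronger reflections for a given crystal volume. No cancellation is needed, however, because glucose isomerase is judged on its own data. Background severe enough to matter would have prevented diffraction beyond 2 Å, an R-free of 0.21 and clear omit density. Indexing a quarter of the images is reasonable when many miss a crystal.

Radiation sensitivity also differs between the proteins. The stream moves at about 60 µm/s, giving a beam transit near 75 ms, and the dose cannot be calculated without the flux. Damage could affect the metal sites and their carboxylate ligands even if lysozyme looked intact. That limits claims about fine coordination geometry or occupancy, but damage sufficient to prevent side-chain placement would have weakened the omit density.

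The fair conclusion is that this setup gives a room-temperature glucose isomerase map, at better than 2 Å, good enough to place the active-site side chains. Lysozyme shows that the setup also works for a second protein.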